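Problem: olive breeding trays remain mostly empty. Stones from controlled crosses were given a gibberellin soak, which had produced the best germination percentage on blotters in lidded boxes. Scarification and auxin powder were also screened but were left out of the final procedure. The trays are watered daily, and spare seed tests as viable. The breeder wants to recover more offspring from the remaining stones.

Blotter counts come from seed kept constantly wet, with applied chemicals held against it. Draining trays offer neither condition, so hormone alone can fail where a rejected combination works. This is not established for olive, so check with expendable stones. Sow about 70 per treatment in normally watered trays, comparing no treatment, each step separately, scarification plus gibberellin, and scarification followed by gibberellin and then auxin. Wait at least two months, longer if emergence continues, and choose by surviving seedlings per stone. Repeating the blotter test cannot settle this.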